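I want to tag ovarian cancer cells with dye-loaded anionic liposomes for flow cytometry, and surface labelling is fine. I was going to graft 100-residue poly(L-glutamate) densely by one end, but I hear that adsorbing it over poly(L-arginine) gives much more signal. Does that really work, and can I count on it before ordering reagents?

Yes, layering raises association across ovarian cancer lines, by an amount that varies with SLC1A5 expression. In at least one, it gives about ten times the bare signal, while dense grafting gives about a tenth. Some other grafts do help, such as anchored hyaluronan in CD44-rich liver cancer cells, so judge polymer and attachment together.

Measure your own gain by applying bare and coated liposomes at 1 µg/mL lipid for 4 hours, washing, and correcting fluorescence for background and brightness. Order both polymers, and coat with poly(L-arginine) first and poly(L-glutamate) second.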